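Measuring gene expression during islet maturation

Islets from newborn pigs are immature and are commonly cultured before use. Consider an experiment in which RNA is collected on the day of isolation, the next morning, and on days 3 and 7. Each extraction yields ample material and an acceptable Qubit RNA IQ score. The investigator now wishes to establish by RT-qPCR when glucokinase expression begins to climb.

Electrophoresis must come first, because a dye-based score can pass RNA too fragmented to amplify properly. Until shown otherwise, assume the first two harvests have an RNA integrity number (RIN) of roughly 2 to 3. Better preservation afterward can resemble gene induction. Measure RIN throughout, require comparable values, ideally at least 7, and start around day 3 if earlier harvests fail. This weakness of IQ is not widely tested. A laboratory should rely on the score only after confirming that it follows RIN and reference-gene Ct in its own tissue, including severely damaged samples.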